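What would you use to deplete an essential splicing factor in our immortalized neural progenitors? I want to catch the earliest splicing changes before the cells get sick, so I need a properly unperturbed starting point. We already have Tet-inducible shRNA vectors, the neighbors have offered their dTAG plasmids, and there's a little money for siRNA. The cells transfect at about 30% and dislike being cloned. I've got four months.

I'd use dTAG in a pool. It typically removes protein within a few hours, whereas RNAi takes days and mixes direct splicing changes with secondary ones. Tagging both alleles without cloning is difficult, so I'd replace the protein instead.

1. In month one, introduce a guide-resistant, FKBP12(F36V)-tagged cDNA by low-copy lentivirus with a modest promoter such as PGK. Try both termini and check degradation.
2. In month two, knock out the endogenous gene with lentiviral Cas9 or nucleofected Cas9 RNP. Because the factor is essential, healthy growth after endogenous protein loss shows that the fusion works.
3. In month three, compare protein level, growth and known splicing targets with parental cells. Tags can perturb the baseline, so this is your deciding check.
4. Then treat triplicates with 100 to 500 nM dTAGV-1 for 0, 1, 2, 4 and 8 hours, including DMSO and drug-treated parental controls. Sequence nascent or chromatin-associated RNA, since existing mRNA masks early changes.

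Build the inducible shRNA pool alongside, and switch if neither fusion rescues by week eight. Before building it, check that your line wasn't immortalized with a Tet-Off system, whose activator, tTA, would drive a TRE-controlled hairpin without doxycycline. Ordinary leak could also compromise the baseline, so use tetracycline-free serum, check uninduced protein against parental cells, and sample from 24 to 72 hours.

Keep the siRNA money for confirming hits, as siRNA often enters cells much better than plasmids do.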